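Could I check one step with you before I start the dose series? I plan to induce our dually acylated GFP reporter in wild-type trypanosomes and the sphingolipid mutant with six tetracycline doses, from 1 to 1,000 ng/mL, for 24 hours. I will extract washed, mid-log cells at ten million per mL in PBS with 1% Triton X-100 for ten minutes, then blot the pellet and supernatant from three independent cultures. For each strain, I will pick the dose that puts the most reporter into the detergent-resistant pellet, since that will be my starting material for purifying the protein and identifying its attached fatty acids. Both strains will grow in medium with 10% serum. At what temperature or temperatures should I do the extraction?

My starting point is 4°C, because ordered membranes resist Triton in the cold and generally dissolve on warming. If I only wanted to recover those membranes, that would be enough.

But you will choose the dose that maximizes the pellet, so I need to ask what else could put reporter there. Serum lipids might soften the mutant's phenotype, but both strains get the same medium and you are choosing a dose for each separately. Fixed cell density keeps the detergent-to-cell ratio steady, and three cultures cover ordinary variation.

None of that establishes that pelleted reporter is acylated and membrane-bound. Strong induction could outrun the acyltransferases or produce aggregates, and the trypanosome cytoskeleton and flagellum also survive Triton and could carry protein down. Your selection rule might then favour the dose making the most misfolded or unmodified protein. The blot would look excellent, while the fatty acid analysis could be weak or unrepresentative. I don't know that this happens with your reporter, but a cold extraction alone wouldn't tell me.

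Warming offers a cheap distinction. Reporter held by ordered lipids should largely move into the supernatant at 37°C, whereas aggregates and cytoskeleton-bound material should mostly remain insoluble. That doesn't prove acylation, but it gives a much better basis for choosing material.

I would therefore split every sample and extract at both 4°C and 37°C for ten minutes, keeping each at its temperature through the spin and loading equal cell equivalents. For each strain, choose the dose with the largest amount of reporter that pellets in the cold but dissolves in the warm, then use 4°C for the preparation. Include protease inhibitors and check that pellet plus supernatant totals agree between temperatures, so degradation isn't mistaken for solubilization.

I expect mostly temperature-sensitive material in the wild type at moderate doses. I am much less sure about the highest doses and the mutant, which may have little of it.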